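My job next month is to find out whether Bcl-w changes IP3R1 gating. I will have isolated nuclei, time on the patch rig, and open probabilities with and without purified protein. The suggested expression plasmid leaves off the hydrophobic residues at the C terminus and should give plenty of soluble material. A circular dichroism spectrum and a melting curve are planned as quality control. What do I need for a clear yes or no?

A no from that plasmid alone would tell me little. Bcl-xL without its anchor fails to inhibit this channel at 1 µM, where the whole protein works, yet purified Bcl-2 without its anchor still inhibits. Since those two disagree, I can't predict Bcl-w from either. I have to compare its two forms myself.

The spectrum and melt won't settle it. Shortened Bcl-xL is helical and actually withstands heat better than the active, complete protein.

So I'll begin with full-length Bcl-w and get an intact mass, since a tail clipped in the bacteria could escape both a gel and an N-terminal tag. I also want separate evidence that it works on membranes. Suppression of Bax-driven liposome leakage is worth trying, though I can't assume Bcl-xL's potency carries over.

Then I'll record both forms at equal concentrations and submaximal IP3, beside vehicle and purified anchorless Bcl-2. If neither works, I'll review membrane activity, agonist and that control. If only the short form fails, I'll raise its dose before judging it, and base my answer on full-length protein.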